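When two mechanisms lead to one outcome, you can knock out either and see very little happen. Take bacteria fleeing acid. Delete one of the receptors responsible and they still swim clear, since a second receptor does the sensing. You have to delete the pair before the response disappears.

Or take a plant whose veins make an RNA that bleaches nearby tissue. Impair the channels between its cells, and the bleached halos survive, probably because sap and other channels carry the RNA. Once again, a detour conceals a real loss.

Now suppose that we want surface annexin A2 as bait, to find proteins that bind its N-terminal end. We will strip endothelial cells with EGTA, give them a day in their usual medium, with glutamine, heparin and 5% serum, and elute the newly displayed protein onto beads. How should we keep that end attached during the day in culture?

You will think of plasmin, since annexin A2 promotes its formation. But abolishing an outcome means closing every route to it, and naming one suspect doesn't exclude another. Plasmin is our first receptor, or our impaired channels. The detour happens to be a chymotrypsin-like activity, probably from serum. Inhibit only plasmin, and some bait still loses its end, so we could miss the very partners we want.

That second activity can make most of the clipped, 33 kDa protein, and plasmin's fragment is so similar that you see one band. So we do the equivalent of the double deletion. From the start, add 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin. Before loading the beads, blot with a C-terminal antibody, beside untreated and single-inhibitor samples, and confirm that your bait is almost all 36 kDa. That blot could miss the loss of just a few residues, so also check the extreme N-terminus, for example by mass spectrometry.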